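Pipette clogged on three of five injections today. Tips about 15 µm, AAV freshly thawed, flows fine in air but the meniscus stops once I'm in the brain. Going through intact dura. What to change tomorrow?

Open the dura first. A pipette that flows in air and stops in brain has most likely picked up a plug on entry. Nick the dura with a bent 30-gauge needle, rinse until any bleeding stops, and keep the surface wet with saline.

If it still sticks, trim the tip to 20 to 30 µm and bevel it if you can. Lower slowly, go about 50 µm past the target, and come back up to free the opening. Wait a minute, then inject at 50 to 100 nL per minute.

When one stalls, raise it another 50 µm. If nothing moves, withdraw and test it in a drop of saline under the scope. Tissue or blood at the tip confirms a plug, which a wet swab may clear. Particles farther up suggest debris in the virus, so spin the aliquot briefly and load from the top. If it flows freely, look for a leaky holder or, in an oil-filled system, an air bubble absorbing the displacement.

Don't turn up the pressure in the brain, because the plug can give way and dump the whole load. Pull spares tonight, and expel a tiny droplet just before each descent, since virus dries quickly at the tip.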